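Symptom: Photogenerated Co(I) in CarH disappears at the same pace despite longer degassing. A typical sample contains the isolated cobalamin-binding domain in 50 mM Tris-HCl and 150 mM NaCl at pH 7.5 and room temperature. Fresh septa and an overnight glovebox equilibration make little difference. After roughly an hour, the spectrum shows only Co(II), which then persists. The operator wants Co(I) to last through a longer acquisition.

Likely cause: Tris buffer hastens this conversion even under anaerobic conditions. Further work on seals is unlikely to help much, because a substantial leak would carry the cobalt on to Co(III), seen at 352–359 nm. Trace oxygen is not excluded.

Remedy: Replace the buffer with degassed 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, a reasonable but unoptimised starting recipe. Use thorough desalting or dialysis, since simple dilution carries Tris over.

Verification: Illuminate phosphate and Tris samples identically, at equal pH, ionic strength and temperature, after the same degassing. Monitor 388 nm for Co(I) and 475 nm for Co(II). Where the decay is exponential, obtain k from A(t) = A∞ + ΔA·exp(−kt) and compare the half-lives, ln(2)/k. Next, add increasing amounts of Tris to phosphate samples at constant pH. A rising rate implicates the Tris stock, although it does not distinguish direct reaction from impurities or an effect on the protein.

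If phosphate precipitates a required metal, screen other buffers in the same way.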